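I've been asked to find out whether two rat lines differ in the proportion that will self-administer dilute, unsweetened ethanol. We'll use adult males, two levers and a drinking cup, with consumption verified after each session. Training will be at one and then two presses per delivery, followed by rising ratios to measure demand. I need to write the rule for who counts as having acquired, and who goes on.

Any rule applied at the end of training is a deadline, and the two lines needn't share a pace. Deadlines convert lateness into apparent inability. I think of leaves engineered to make the plastic PHB, which can seem to make none when sampled on the timetable that suits a fluorescent marker.

The late product here would be lever preference. With intravenous nicotine, some rats take substantial drug but discriminate only at higher ratios, probably because pressing at random is enough while the drug is cheap. Ethanol might behave similarly, though I don't know that. If so, an early cut would undercount the slower line and widen the apparent difference.

I'll therefore score intake and preference separately. Each line gets concurrent water controls with the same cues, and substantial intake will mean exceeding the upper 95% confidence limit of their mean deliveries over three sessions. I won't borrow a fixed number. Every rat above the limit enters escalation. Those that first reach 2:1 there, in a window I specify now, count as late acquirers, with no second intake test, since consumption falls with price. Tabulating acquisition with and without them should tell me whether the early cut would have misled us.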